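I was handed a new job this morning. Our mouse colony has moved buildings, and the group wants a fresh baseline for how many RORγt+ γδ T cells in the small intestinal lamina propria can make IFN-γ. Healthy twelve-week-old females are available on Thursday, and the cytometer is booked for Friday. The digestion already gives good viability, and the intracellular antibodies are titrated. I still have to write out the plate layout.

If I go straight to PMA/ionomycin, capable cells will look silent. IL-12 is tempting, but I'd still come up short, mostly on cells making IL-17A and IFN-γ together. IL-23 draws those out better, perhaps because they keep its receptor after gaining Tbet.

So my main wells get 40 ng/mL IL-23 alone for 3 hours, and only then PMA, ionomycin and monensin for 3.5 hours. I'll count single and double IFN-γ producers and subtract a monensin-only well. Support for choosing IL-23 over IL-12 is slim, so I'll run an IL-12 well alongside.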